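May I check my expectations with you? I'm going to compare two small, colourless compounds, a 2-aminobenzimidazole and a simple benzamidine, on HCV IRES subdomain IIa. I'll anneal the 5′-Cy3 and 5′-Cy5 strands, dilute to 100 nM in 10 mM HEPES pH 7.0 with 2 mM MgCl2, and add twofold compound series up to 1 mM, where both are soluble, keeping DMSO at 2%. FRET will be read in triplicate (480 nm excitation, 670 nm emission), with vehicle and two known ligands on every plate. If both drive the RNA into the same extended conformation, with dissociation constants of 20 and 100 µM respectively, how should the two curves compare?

In 2 mM magnesium, subdomain IIa adopts a bent fold that holds the dyes relatively close. Extending it separates them and lowers sensitised Cy5 emission. Since 100 nM RNA is far below either dissociation constant, ligand depletion is negligible and the bound fraction is L/(Kd + L). The same bound conformation should give the same final FRET.

Optical interference deserves consideration because the compounds reach a ten-thousandfold excess over RNA. To distort the curves, however, they would have to absorb appreciably in the visible or emit at 670 nm under 480 nm excitation. These small, colourless aromatics absorb in the ultraviolet, and both remain soluble, so fluorescence, inner filtering and scattering should be negligible. Even diffusion-limited collisional quenching at 1 mM would remove only roughly 1% of the signal from dyes with lifetimes near a nanosecond.

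Both compounds are also bases and could alter the lightly buffered, low-salt solution. At worst, 1 mM free base would raise the pH of 10 mM HEPES by roughly 0.2 units, while a hydrochloride would add about 1 mM to an ionic strength of roughly 8 mM. The cyanines are insensitive to such a pH change, and a monovalent cation at that level competes poorly with 2 mM magnesium. Any effect should be small and confined to the highest doses, well above both midpoints. DMSO is constant and is covered by the vehicle wells.

The two curves should therefore fall from the same baseline towards the same lower plateau, with the same shape on a logarithmic axis and midpoints near 20 µM for the 2-aminobenzimidazole and 100 µM for the benzamidine. At 100 µM they should show about 83% and 50% of the full decrease, and at 1 mM about 98% and 91%. The benzamidine curve is shifted fivefold to the right, and its slightly higher last point reflects incomplete saturation.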